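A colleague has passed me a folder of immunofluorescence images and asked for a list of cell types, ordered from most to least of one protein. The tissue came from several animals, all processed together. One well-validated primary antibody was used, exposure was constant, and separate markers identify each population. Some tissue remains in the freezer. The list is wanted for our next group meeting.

A quick list could put a protein-rich population last merely because this antibody detects the protein poorly there. Labeling the correct cells doesn't guarantee their order, and normalizing won't repair it.

Evidence on how commonly this happens is thin, so I need my own check. I'll label the remaining tissue with both this antibody and one differing in host and epitope, mask cells by their markers, subtract background, and rank the populations twice per animal. I'll keep only shared differences that clearly outweigh the antibodies' disagreement. Disputed positions stay unresolved, without averaging.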